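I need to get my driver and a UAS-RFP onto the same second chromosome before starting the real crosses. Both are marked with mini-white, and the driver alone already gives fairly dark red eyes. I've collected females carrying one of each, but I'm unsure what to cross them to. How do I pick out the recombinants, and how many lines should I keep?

Cross them, as virgins, to w; Sco/CyO males or your usual second chromosome balancer stock, and pick recombinants by fluorescence rather than eye colour. Each offspring inherits only one second chromosome from its mother, so only those with both driver and UAS-RFP on it will show RFP in the driver's pattern.

Set up two or three vials with about ten females each, and screen third instar larvae under a fluorescence dissecting scope. Move the positives to fresh food, collect the Curly, non-Sco males, and cross each singly to three or four balancer virgins. Then intercross the Curly, non-Sco offspring within each line.

Start five to eight lines and keep two or three that are healthy and show the right pattern on dissection, since recombination can also pick up or remove background mutations. Use one for your experiments and hold the others as backups.

Insertions 10 cM apart give about 5% positives, so 100 to 200 larvae is usually plenty. White-eyed adults are the reciprocal recombinants, provided everything is in a white background, so their frequency tells you how many to expect. If you see neither class among several hundred, use a UAS-RFP inserted elsewhere. If expression is too faint to see through the cuticle, set up 20 to 30 of the darkest-eyed males singly and dissect their larvae or check both transgenes by PCR.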